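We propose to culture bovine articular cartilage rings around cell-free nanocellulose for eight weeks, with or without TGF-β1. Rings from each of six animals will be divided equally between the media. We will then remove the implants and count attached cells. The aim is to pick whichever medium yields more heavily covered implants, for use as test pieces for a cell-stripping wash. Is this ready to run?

Variation among animals is the obvious concern, but each one contributes equally to both arms.

More interesting is that the media act on the cells' source as well as their destination. A total fed by two routes misleads if it is attributed to just one. Here the cartilage surface may wear away and shed chondrocytes, while TGF-β1 may protect it, making untreated cultures look better at recruiting. The evidence across labs is inconsistent, and anyone claiming recruitment should check by reading erosion and colonization in the same sections.

This proposal, though, attributes the count to nothing. It needs covered test pieces, and a cell freed by erosion covers the material as usefully as one attracted to it. Run the plan as written, and choose the medium with the higher counts.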